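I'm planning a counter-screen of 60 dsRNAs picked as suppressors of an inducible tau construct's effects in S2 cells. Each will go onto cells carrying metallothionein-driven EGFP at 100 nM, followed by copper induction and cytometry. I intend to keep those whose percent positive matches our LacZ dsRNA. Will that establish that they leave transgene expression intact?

Each reading reflects induction plus whatever the added dsRNA does, and LacZ dsRNA can itself reduce EGFP. A matching hit could therefore be equally suppressed. First run LacZ beside untreated cells, buffer and an unrelated dsRNA, with matched dose and induction on one plate, three separate times. Keep LacZ if both dsRNAs match untreated cells. If both drop similarly, try less RNA with a dose-matched baseline. Swapping controls has precedent, though no comparative proof. If LacZ alone drops, switch to the unrelated dsRNA and retest your keepers in the EGFP and tau assays.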